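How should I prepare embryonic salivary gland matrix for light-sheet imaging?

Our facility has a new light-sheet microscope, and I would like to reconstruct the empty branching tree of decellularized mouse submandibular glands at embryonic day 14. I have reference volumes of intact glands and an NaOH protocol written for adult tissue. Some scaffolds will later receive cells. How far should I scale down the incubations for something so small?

Best answer: Scaling down may not save the tree. Immature matrix can fold in on itself once its cells leave, even in weak NaOH, and still stain well for matrix proteins. Brace it beforehand with EDC, a water-soluble carbodiimide that couples carboxyl and amine groups. Unlike aldehydes, which fix cell contents too, it is thought to act outside intact cells. It must therefore come before solvents, detergents or hypotonic lysis.

The support for this is qualitative imaging of mouse pancreas, so treat these conditions as a starting point for salivary gland. Use a rocker throughout, and rinse generously with ultrapure water after steps 1 to 4.

1. Make fresh 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES at pH 4.7, free of competing amines and carboxylates. Immerse newly dissected glands for 5 minutes at room temperature.
2. Give them two 15-minute baths of acetone.
3. Watch them in 10 mM NaOH and remove them as soon as they are completely clear. Embryonic pancreas takes about 8 minutes.
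4. Add about 500 U of DNase I for 30 minutes at 37°C.
5. Wash in PBS with penicillin and streptomycin for three days, followed by 4 hours in medium.

Image intact glands beside scaffolds prepared with and without step 1, and cut some sections as well. You want hollow buds and ducts with uninterrupted laminin and collagen IV. Verify that nuclei, cytoplasm and E-cadherin have disappeared, because too much EDC could tether surface proteins. Try several concentrations and times, and keep the mildest that holds the shape and lets the cells go.

When you reseed, expect cells placed on top to remain largely outside. Flow or duct injection might help, but you would need to test that. Expect to lose most sulfated glycosaminoglycans too.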